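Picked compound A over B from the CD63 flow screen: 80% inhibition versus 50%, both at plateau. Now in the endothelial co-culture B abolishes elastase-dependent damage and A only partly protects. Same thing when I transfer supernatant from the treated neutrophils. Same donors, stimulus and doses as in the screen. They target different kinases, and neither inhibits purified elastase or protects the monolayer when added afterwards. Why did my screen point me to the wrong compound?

Most likely, your screen measured something different from what causes the damage. Surface CD63 reports membrane arriving from both granules and other vesicles, whereas injury depends on active elastase outside the cell. The supernatant transfer and your controls place the difference in what the neutrophils release.

1. CD63 probably misranked secretion. How well it tracks cargo can depend on the pathway inhibited, so B could stop elastase release while other CD63 traffic continues. If so, B supernatants will contain less elastase protein. A might also lower resting CD63, which a shared baseline would count as inhibition.

2. B may also block the oxidative burst. Oxidants inactivate alpha-1 antitrypsin, so B could leave released elastase better inhibited, particularly if serum is present. Expect similar total elastase but less activity, and test whether an NADPH oxidase inhibitor makes A fully protective.

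3. B may prevent release through lysis or NETs, which a live-cell gate would miss. Look for more LDH or extracellular DNA with A, especially if incubations last hours.

Run vehicle, A and B in co-culture medium, each with and without stimulus, measuring CD63, elastase activity and total elastase from the same wells at both assays' time points. Use an ELISA that detects inhibitor-bound enzyme too. For each readout, percent inhibition is 100 × [1 − (treated stimulated − treated unstimulated) / (vehicle stimulated − vehicle unstimulated)]. Also reopen your flow files, since a median can hide a strongly degranulating minority that escapes A.

I'd take B forward and rerank the other hits, including modest CD63 inhibitors, by supernatant elastase activity, confirming the best on endothelium.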